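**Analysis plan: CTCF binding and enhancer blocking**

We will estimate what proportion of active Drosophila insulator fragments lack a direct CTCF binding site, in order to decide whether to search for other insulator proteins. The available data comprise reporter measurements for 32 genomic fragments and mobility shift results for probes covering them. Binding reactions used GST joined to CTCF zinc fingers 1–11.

Before calculating this proportion, we will recode every unshifted probe as inconclusive. The finger domain can miss sites recognised by intact CTCF, which would inflate our estimate by an unknown amount.

Those probes will be reassayed with full-length GST-CTCF, obtainable in active form from E. coli. A shift with clean controls will count as binding. An insulator will enter the numerator only when all its probes remain unshifted across a full-length titration that shifts a reference site. The denominator will be all active insulators tested.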